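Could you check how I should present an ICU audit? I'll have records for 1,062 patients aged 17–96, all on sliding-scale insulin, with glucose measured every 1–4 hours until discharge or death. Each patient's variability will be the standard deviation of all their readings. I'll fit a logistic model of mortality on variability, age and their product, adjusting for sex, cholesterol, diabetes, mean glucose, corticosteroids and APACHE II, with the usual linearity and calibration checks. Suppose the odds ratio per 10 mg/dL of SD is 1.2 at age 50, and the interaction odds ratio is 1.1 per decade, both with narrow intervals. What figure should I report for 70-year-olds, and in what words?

With a product term in the model, the odds ratio for variability depends on age. Seventy is two decades above your reference age, so the interaction applies twice: 1.2 × 1.1 × 1.1 = 1.45. Its confidence interval needs the covariance between the two coefficients, and the easiest way to get it is to refit with age centred at 70 and read off the variability term.

I did wonder about hypoglycaemia, since low readings widen the SD and also accompany death. To generate the interaction, though, those episodes would have to be more closely tied to SD, or to death, in older patients. Even then, the association between SD and mortality really would be stronger in your older patients, and hypoglycaemia would be part of the explanation. Lows are part of the variability you set out to measure, and an audit describing an association doesn't need to separate them from the highs. I would keep those patients in.

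The figure is a ratio of odds, which will exceed the risk ratio when death is common, so keep the word "odds". I would write: "Among patients aged 70, each 10 mg/dL higher glucose SD was associated with 45% higher odds of death (adjusted OR 1.45, 95% CI [lower to upper]), compared with 20% higher odds at age 50, after adjustment for sex, cholesterol, diabetes, mean glucose, corticosteroids and APACHE II."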